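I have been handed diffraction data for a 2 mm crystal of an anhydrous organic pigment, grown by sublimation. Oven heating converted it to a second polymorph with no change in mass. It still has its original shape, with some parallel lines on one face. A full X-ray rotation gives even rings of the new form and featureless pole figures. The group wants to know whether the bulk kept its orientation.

Could the size be misleading me? It would with gypsum, where a crystal this big apparently traps its own released water and recrystallizes randomly inside. There I would grind to micrometre grains before heating and use brief electron diffraction.

But this pigment has no water to release, as its constant mass confirms, so that route is closed. I can read the pole figures normally. They sample the volume, whereas the lines describe only one face. I will report that the bulk product has no detectable preferred orientation under these heating conditions.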